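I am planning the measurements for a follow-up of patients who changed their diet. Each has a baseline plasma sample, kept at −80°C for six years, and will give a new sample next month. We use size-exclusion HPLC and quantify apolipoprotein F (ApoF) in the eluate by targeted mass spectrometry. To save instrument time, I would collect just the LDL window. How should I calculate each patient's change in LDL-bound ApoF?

Widen your collection first, or you could see a rise that never happened. Years of freezing shift ApoF from LDL into a peak near 96 kDa, whichever detector you use.

Calibrate the column and quantify fractions until after albumin. For each baseline, add the LDL and 96 kDa amounts, keeping the seemingly stable 470 kDa HDL-associated pool separate. Subtract that total from the new sample's LDL amount, both per mL of plasma. Check recovery against unfractionated plasma. Exact reconstruction in individuals is unproven and your storage times differ, so treat small changes cautiously.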